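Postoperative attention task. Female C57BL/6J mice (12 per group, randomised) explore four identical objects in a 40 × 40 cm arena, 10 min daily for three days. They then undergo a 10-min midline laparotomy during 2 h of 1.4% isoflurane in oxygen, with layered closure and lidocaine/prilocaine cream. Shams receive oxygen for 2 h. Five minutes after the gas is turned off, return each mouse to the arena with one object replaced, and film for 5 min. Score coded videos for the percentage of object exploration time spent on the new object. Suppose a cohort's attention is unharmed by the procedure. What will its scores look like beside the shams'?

The timing matters most here, because you would be filming from five to ten minutes after the end of a two-hour anaesthetic. Mice usually right themselves within a few minutes of stopping isoflurane, but coordinated, motivated exploration takes considerably longer, roughly tens of minutes or more. Any cooling during anaesthesia will slow recovery further. Your shams will have been awake throughout and will have none of this handicap.

The wound adds to it. Lidocaine/prilocaine cream numbs the skin but does little for muscle and peritoneal pain, so these mice are likely to hunch and avoid rearing or stretching towards objects.

A percentage score does protect you against moderate slowing, since a mouse that explores half as much can still divide its time in the same way. That protection fails when the mouse no longer samples all four objects, which is likely this early. It may never encounter the new one, or may simply sit by whichever is nearest. A single brief contact gives 0% or 100%, and no contact gives no score. Excluding poor explorers would probably remove much of the surgical group.

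Even with attention unharmed, then, I would expect the operated mice to show very little exploration and erratic or missing scores, averaging nearer the 25% chance level, while the shams prefer the new object. That would look like an attention deficit without demonstrating one. Move the test to a time when movement has recovered, perhaps 6 to 24 hours as established in a pilot, and provide warming and adequate analgesia, with drugs matched in the shams. Add an anaesthesia-only group, and confirm that distance travelled, total exploration and visits to all four objects are comparable before interpreting the percentage.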